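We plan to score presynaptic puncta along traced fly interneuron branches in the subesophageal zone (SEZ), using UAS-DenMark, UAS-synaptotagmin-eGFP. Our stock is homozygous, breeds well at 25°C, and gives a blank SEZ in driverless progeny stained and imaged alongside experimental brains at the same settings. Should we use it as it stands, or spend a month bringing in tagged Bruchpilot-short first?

Your reading depends on something being inactive when it's supposed to be, and leftover activity can pass for a real result. A tethered protein tail mutated to prevent binding can still block its target, for example, probably because proximity makes up for its weakness.

With this reporter, the corresponding trouble is green SEZ staining that recurs with unrelated drivers and makes dendrites appear to have outputs. It probably arises from expression without Gal4.

To mislead you, however, that signal would have to be visible in reporter-only brains under your conditions. Yours are blank, so the concern doesn't apply, and a second marker isn't needed to address it. Use your present stock, score the puncta along the traced branches in single optical sections, and report them as evidence of local presynaptic sites.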